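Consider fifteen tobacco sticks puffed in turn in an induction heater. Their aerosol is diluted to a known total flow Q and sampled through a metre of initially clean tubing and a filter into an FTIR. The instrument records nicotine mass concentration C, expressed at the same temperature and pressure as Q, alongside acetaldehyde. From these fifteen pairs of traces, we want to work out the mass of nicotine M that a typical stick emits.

Averaging the late, settled sticks risks underestimating M. By mass balance, the measured yield is Y = Q × ∫(C − background) dt = M − R, where R is the net nicotine left in the path. Each stick adds condensate. If this absorbs nicotine and releases it slowly, R grows and nicotine peaks later, while volatile acetaldehyde passes unhindered. Y is therefore nearest M at the outset. Average from the first stick, stop before the peaks separate or Y falls, then clean and repeat. The mechanism is inferred, so check that cleaning reverses both changes.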